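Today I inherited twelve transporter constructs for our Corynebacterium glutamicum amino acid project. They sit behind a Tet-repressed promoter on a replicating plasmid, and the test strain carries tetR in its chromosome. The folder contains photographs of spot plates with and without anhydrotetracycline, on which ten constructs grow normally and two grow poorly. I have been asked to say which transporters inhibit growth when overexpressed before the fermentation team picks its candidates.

I should put all twelve plasmids into the parent strain without tetR before clearing any of them. The photographs show only what happens at the induced protein level. If TetR keeps some hold on the promoter, an inhibitory transporter could look harmless, and neither extra inducer nor reduced repressor guarantees full expression. This vector has no repressor of its own and needs no activator, so changing hosts should work.

I'll use equal DNA amounts and one batch of cells, including empty vector, a confirmed inhibitor, and a blank without DNA. Parallel transformations into the uninduced test strain will expose any poor preparations. My score is colonies per microgram divided by the matching empty-vector value.

In mycobacteria, inhibitors fall roughly a thousandfold or more, and tenfold dips are unpersuasive. I can't assume those sizes transfer, so I'll start at a ratio of 0.01 and check it against independent repeats.

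A reproducible hit in either assay counts. I'll clear the others only at the expression achieved, after seeing normal repressor-free growth and sequencing their promoters and inserts.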